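RNA staining is meant to show where a conditional knockout has removed a receptor from the mouse brain. A region can stain almost normally while many of its neurons lack receptor currents. The colour reaction is nonlinear, and expressing cells probably obscure their empty neighbours.

Reporter genes are used to grade bacterial sensor kinases, but a badly weakened kinase can still control its reporter fully. Extra replicates change nothing, whereas assaying the purified enzyme shows the deficit. Neither signal falls in proportion to what has been lost.

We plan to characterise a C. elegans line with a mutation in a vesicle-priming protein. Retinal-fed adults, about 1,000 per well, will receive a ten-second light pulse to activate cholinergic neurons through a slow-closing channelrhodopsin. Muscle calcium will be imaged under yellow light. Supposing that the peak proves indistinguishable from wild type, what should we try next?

This plan also trusts an indirect signal to shrink with its source. Release is the hidden quantity, like receptor number or kinase rate, and peak fluorescence is the stain or reporter. More wells would only sharpen a misleading equality, and the allele might be shelved as harmless.

Severe priming defects can give normal peaks, probably because muscle excitability rises. You need not yet turn to a direct assay, as those fields do, since prolonged stimulation reveals earlier fatigue, presumably by exhausting usable vesicles.

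1. Prepare at least three independent replicates of each strain, with retinal-free controls.
2. Record a baseline, then illuminate for 120 seconds. Keep the blue light on, because yellow light closes this channelrhodopsin.
3. Subtract the blue-light offset and confirm that retinal-free traces are flat.
4. Divide each trace by its own peak.
5. Compare the declines, trying 90–120 seconds as a scoring window and fixing it after a pilot. A fatiguing mutant should score lower.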